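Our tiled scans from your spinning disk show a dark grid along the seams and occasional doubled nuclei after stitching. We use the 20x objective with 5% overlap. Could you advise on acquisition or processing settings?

Increase the overlap to 15% and apply flat-field correction before stitching. The dark grid most likely comes from illumination falling off toward the tile edges, while the doubled nuclei suggest that 5% overlap gives the software too little shared detail for alignment.

1. Acquire a flat-field reference for each channel using a uniform dye solution or fluorescent plastic slide, with the same objective, binning and camera region as your scan. Take the median of about 20 positions, and collect dark frames with the lasers off.
2. Subtract the dark image from both the tiles and the reference, then divide each tile by the normalized reference. For existing scans, the BaSiC plugin in Fiji can estimate shading from the raw tiles.
3. Acquire at 15% overlap, or 20% for sparse samples. If the edges are very dim, crop to the central 70 to 80% of the camera field and make sure the tile spacing updates.
4. Stitch using image registration, since stage coordinates alone are rarely accurate enough. In Fiji's Grid/Collection Stitching, select "Compute overlap" and linear blending, keeping the channels together so they share positions.
5. If doubling persists, check its pattern. A consistent offset at every seam suggests an incorrect pixel size or slight camera rotation, which we would need to recalibrate. Irregular offsets suggest movement, so secure the slide, reduce stage speed and allow about 200 ms of settling. For stacks, finish all channels and planes at each tile before moving.

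Test this on a 3 by 3 scan before a long session, and always save the unstitched tiles so you can reprocess them. If either artifact remains, send us that test with its metadata so we can check the calibration and illumination alignment. Restitch your older scans before counting nuclei, since duplicates will inflate the totals.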